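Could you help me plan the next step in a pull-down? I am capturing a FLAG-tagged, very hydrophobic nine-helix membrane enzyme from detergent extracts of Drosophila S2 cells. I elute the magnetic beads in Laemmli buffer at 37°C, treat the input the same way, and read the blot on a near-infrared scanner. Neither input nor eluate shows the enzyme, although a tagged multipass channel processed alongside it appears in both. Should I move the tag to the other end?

Try room-temperature preparation before recloning. Even 37°C can make one hydrophobic protein undetectable while another survives, so your channel does not clear the protocol. Use fresh cells, as any aggregation may be permanent, and digest the extract with DNase I. Split both input and washed beads, then incubate in Laemmli buffer (final 2% SDS, 5% β-mercaptoethanol) for about 45 minutes, one set at room temperature and one at 37°C. Scan equal loads at high sensitivity beside matched untagged controls. Evidence for this rescue is limited, so adopt whichever gives the clearer specific band.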